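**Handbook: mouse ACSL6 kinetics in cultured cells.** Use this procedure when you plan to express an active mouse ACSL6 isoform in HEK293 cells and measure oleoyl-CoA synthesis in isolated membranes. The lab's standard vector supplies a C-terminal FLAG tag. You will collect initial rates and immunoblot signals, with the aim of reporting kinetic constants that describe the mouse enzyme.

Do not adopt the standard vector's tag untested. Human ACSL6 isoform 2 in E. coli membranes is roughly tenfold less active with a C-terminal S-tag than with N-terminal hexahistidine. Results differ between labs, and the effect is not established for FLAG, mouse protein or mammalian cells, so treat it as something to check here.

1. **Start with an N-terminal tag and a native C-terminus.** Place a stop codon immediately after the last native residue so the vector adds nothing. This choice matters most.
2. **Keep the protein full length.** Removing about 40 N-terminal residues changes the human enzyme's kinetics.
3. **Make untagged and C-tagged versions too.** Use one backbone and the same tag at either end, so that the tagged forms differ only in position.
4. **Express each separately.** The S-tagged human isoform suppresses its co-expressed N-tagged counterpart, so mixing could confuse the comparison.
5. **Keep Triton X-100 below 0.1 mM.** About 1 mM halves the human enzyme's activity.
6. **Measure initial rates at 5 μM and saturating oleate.** A tag might alter Km, Vmax or both. Use three independent membrane preparations to judge variation.
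7. **Subtract the empty-vector rate and divide by expressed ACSL protein.** These cells have their own synthetases. Use one anti-ACSL antibody throughout so that amounts are comparable.
8. **Confirm that untagged activity clearly exceeds background.** Agreement between inactive samples tells you nothing.

**Is moving the tag sure to work?** No. It is the first thing to try, and an N-terminal tag may itself alter activity. The loss in the human enzyme might come from obstructed movement of the C-terminal domain or from misfolding of that particular fusion. Your comparison will not distinguish between causes.

If all three versions agree, use either position. If only one tagged form matches the untagged enzyme, choose it. If neither does, publish the untagged constants.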